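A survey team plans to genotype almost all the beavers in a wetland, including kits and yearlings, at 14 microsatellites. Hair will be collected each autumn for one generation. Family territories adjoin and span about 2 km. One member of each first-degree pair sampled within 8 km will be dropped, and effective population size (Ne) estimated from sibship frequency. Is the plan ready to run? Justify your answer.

Model answer: The rule for discarding data operates on a larger scale than the grouping that makes the data redundant. Such a rule can discard legitimate members of the population along with the surplus. Because both the size and the makeup of the sample change, its effect can't be predicted from the targeted quantity alone.

Here the surplus is young animals in their parents' lodge, yet 8 km spans four territories and could catch relatives breeding independently. One might expect this simply to raise Ne, which varies inversely with sibling frequency. In densely sampled wolves, however, thinning well beyond territory scale can cut the estimate by about 40%, for unknown reasons. That evidence is limited, so for beavers an underestimate is only a suspicion, but it would exaggerate how fast the wetland is losing diversity.

The plan needs revising. The team should thin within about one territory, 2 km, then repeat at 1, 4 and 8 km, reporting Ne and sample size each time. Random subsamples of equal size would help show whether any fall comes merely from having fewer animals. They should favour the distance that agrees with a demographic Ne, calculated from the number of territorial adults and the mean and variance of their lifetime output of territory-holding offspring. Pack number is a rough substitute in wolves, but a count of beaver families would need its own calibration.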